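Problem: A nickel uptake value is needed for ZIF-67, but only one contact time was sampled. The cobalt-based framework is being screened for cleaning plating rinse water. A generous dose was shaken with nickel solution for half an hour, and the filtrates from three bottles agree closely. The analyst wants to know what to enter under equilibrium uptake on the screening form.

Label the existing value "uptake at 30 minutes" and run a full time course before completing the form. A framework that changes in water can capture metal and later shed some, however generous the dose or close the replicates. With copper on the related ZIF-8, uptake can settle a fifth to a quarter below the half-hour figure. Findings differ between laboratories, and that fraction cannot be assumed for nickel on ZIF-67, so test your own system.

1. Filter samples promptly at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours.
2. Plot dissolved nickel. A dip followed by a climb beyond replicate scatter means release.
3. Calculate q = (C₀ − Cₜ)V/m from the initial and current concentrations, solution volume and starting sorbent mass.
4. Enter the value at which several successive late points agree, listing any peak as transient. Distrust pseudo-second-order fits if uptake falls.
5. Compare diffraction patterns before and after exposure, and weigh and digest the solid to balance nickel and cobalt. If the phase changed, credit the plateau to the new material.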